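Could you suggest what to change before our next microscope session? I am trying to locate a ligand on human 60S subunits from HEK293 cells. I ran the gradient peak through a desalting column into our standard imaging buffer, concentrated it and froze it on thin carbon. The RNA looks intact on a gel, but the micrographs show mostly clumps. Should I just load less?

Change the buffer exchange first. Your column removes sucrose, and free subunits can clump and unfold without it, even over carbon. Loading less would not undo that damage. Skip the column, adjust fresh fractions to about 12% sucrose, and concentrate to 2 µM. Dilute tenfold into sucrose-free imaging buffer just before freezing, which leaves 1.2%. That level is provisional, so check clumping and contrast on either side of it. If outer rRNA is missing later, even around a 2 Å core, try more sucrose before crediting the ligand.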